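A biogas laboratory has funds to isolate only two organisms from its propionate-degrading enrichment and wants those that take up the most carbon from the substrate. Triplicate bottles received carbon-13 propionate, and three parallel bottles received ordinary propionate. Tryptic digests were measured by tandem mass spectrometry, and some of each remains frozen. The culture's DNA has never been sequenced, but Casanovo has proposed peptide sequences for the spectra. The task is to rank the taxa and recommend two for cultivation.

The usual approach is to search against every proposed sequence and trust false discovery control to remove the mistakes. However, wrong predictions can outnumber right ones roughly tenfold, and some are same-mass variants of real peptides. Having been fitted to these spectra, they can beat both the decoys and the true sequence. The label then goes to the wrong taxon or to none, distorting the ranking. Deleting such a match later does not bring the correct one back, so competitors must be removed before the search.

1. Take predictions from the unlabeled bottles, since sequencing tolerates about 5% carbon-13 but fails by 25%. If the labeled digests are heavily enriched, remeasure them mixed equally with unlabeled digest to provide reference identifications.
2. Pool the predictions and admit only scores above 0.99 to the database.
3. Search with cleavage disabled at a 1% false discovery rate, and quantify incorporation with MetaProSIP.
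4. Rebuild and search again at several cutoffs, inspecting spectra that change assignment. Choose the cutoff yielding the most labeled peptides that appear in at least two samples and match reference proteins of plausible organisms. Trimming an old hit list cannot reveal the gains.
5. Add tryptic peptides from an absent organism to the database and estimate the false discovery proportion as E(1 + 1/r)/(T + E). Here E and T count foreign and target identifications, and r is the database's foreign-to-target ratio. Aim for about 1%. Near-correct variants escape this test, so also track the fraction matching no reference.
6. Assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides per taxon. Run similarity searches on labeled peptides with missing or surprising assignments.

Only then rank the taxa by incorporation. Rare members may be missed, and because support for the cutoff comes from a few simple communities, step 4 should precede any spending on cultivation.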